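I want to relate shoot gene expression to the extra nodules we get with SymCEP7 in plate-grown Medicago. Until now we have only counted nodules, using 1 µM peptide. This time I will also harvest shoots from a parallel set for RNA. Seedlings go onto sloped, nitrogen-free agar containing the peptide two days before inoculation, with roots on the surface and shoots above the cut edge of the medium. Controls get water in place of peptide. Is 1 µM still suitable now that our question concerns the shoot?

Reusing an established root dose is the usual approach, and it fails when the peptide is put directly on the shoot. On Medicago petioles, 1 µM SymCEP7 reduces and delays nodulation, whereas 10 pM to 10 nM promotes it. The greater sensitivity probably comes from bypassing the root endodermis.

Your peptide, however, is in the agar, and only the roots touch it. Collecting shoots for RNA does not change how it enters the plant, so stay with 1 µM. Dropping to 10 nM would lose the effect, because that is too little for root delivery.

Keep the two-day pretreatment too, since the peptide needs about 48 hours to reach the root vasculature. Use about 24 plants per treatment for nodule counts, plus your separate RNA set, and harvest treated and control shoots at the same time. Count nodules 14 days after inoculation, compare with the water controls, and repeat the experiment independently. You should expect the same increase in nodulation that you normally see.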